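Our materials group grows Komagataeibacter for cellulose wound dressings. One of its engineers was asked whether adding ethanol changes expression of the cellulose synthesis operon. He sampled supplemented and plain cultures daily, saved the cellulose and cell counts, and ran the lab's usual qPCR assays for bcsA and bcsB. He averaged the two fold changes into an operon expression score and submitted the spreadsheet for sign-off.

I would hold off signing. The score leaves out bcsC and bcsD, which contribute to export and fiber crystallization, and being transcribed together does not guarantee responding together. Transcription can stop early or start internally, and parts of a message can decay at different speeds. Even the two measured genes could differ. If one doubled while the other halved, their mean log fold change would be zero.

Most of the benefit will come from assaying the missing genes in the stored cDNA and keeping all four separate. For efficient assays, normalize each Cq by subtracting the reference mean, then take plain minus supplemented to obtain log2 fold change. Graph each gene by day, with intervals, next to cellulose per cell.

Judge agreement from the interactions involving gene and ethanol in a model of normalized Cq against gene, ethanol and day, treating culture and RNA preparation as random effects. Should the genes differ, report which ones follow cellulose output. We have little basis for predicting whether they will. For now, even a perfectly flat result would apply only to the gene that gave it.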